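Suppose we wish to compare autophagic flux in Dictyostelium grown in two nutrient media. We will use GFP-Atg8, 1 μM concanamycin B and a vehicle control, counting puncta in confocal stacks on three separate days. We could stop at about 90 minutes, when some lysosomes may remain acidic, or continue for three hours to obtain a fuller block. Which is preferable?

Both options assign a drug-induced difference to a single process. That fails once the drug moves something else that enters the same measurement. In neurons, for example, blocking one calcium channel can widen the voltage spike and let more calcium through others, so that the blocked channel seems to make a negative contribution.

Here the other contributors are probably aggregates or membranes labelled by the reporter. Autophagy-deficient cells show a mild response by two hours, and any added puncta would make flux look greater than it is.

The shorter treatment is the better candidate, but it needs calibration. Give wild type and a reporter-matched atg1 knockout drug or vehicle in both media for 30, 60, 90 and 120 minutes. Verify neutralization in parallel dextran-loaded cells. Calculate drug minus vehicle for each strain, since the knockout may start with aggregates. A reproducibly positive wild-type difference sets the lower limit, and the knockout's departure from zero sets the upper. Keep within them even if some lysosomes remain acidic.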